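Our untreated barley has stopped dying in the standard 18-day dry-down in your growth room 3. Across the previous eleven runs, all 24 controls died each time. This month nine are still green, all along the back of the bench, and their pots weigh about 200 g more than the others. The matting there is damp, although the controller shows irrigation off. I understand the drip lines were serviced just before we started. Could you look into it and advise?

Those nine plants are almost certainly taking up water from the matting. The likeliest source is a fitting disturbed during servicing or a solenoid valve that isn't sealing, which can pass water while the controller shows off. Runoff from a neighbouring bench or cooling condensate is less likely.

To confirm it, we should leave dry trays under the back emitters and joints overnight. Any water collected means the valve or fitting needs repair. If they stay dry, the drains and cooling unit are next.

Please treat this run as compromised, including the treated plants, and record pot positions and weights before moving anything. For the repeat, disconnect the drip line, remove the matting and stand the pots on mesh. Weighing front and back pots twice weekly will catch any recurrence.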